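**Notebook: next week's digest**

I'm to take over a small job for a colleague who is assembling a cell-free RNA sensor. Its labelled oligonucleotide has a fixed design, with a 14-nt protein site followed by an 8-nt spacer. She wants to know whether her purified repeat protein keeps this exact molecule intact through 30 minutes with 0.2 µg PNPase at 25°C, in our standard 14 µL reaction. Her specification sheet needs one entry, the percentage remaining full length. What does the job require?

The 8-nt spacer on the 3′ side catches my eye. PNPase can degrade a short site with such a tail even though the protein binds, with results differing among labs. That matters when someone uses protection to decide whether a site is bound. My colleague only wants the survival of this molecule under these conditions. If it is destroyed, that is a correct answer to her question, so I will use the RNA as supplied.

1. I will prepare our standard buffer, which contains 20 mM Tris-HCl pH 8.0, 100 mM KCl, 10% glycerol, 1 mM spermidine, RNase inhibitor and 2 mM each of DTT, MgCl₂ and sodium phosphate.

2. I will set up two 14 µL reactions, each with a trace of labelled RNA and 1.2 µg of her protein. One will receive no PNPase and serve as my reference, since protein preparations can bring nucleases with them.

3. I will include the usual controls, one with 1.2 µg BSA in place of her protein and one with her protein and a nonbinding RNA.

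4. All tubes will sit on ice for 20 minutes. I will then add 0.2 µg PNPase to all but the reference and incubate everything for 30 minutes at 25°C.

5. I will stop the reactions in denaturing loading buffer, separate them on a 20% denaturing gel and image the label.

6. I will read the controls first. RNA should be gone from both before I attribute any survival specifically to her protein.

7. After subtracting background, I will divide the full-length signal in the digested sample by that in the reference and multiply by 100. Shorter products will not count, because she needs the molecule intact.

Whether the percentage is high or low, I will enter it on her sheet with the reaction conditions.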